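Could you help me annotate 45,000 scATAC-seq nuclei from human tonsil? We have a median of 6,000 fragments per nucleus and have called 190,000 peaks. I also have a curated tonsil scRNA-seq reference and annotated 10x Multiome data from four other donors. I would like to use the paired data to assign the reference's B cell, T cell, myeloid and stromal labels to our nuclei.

Most peaks go undetected in any single nucleus. Pooling them by gene can therefore improve labels, apparently removing more noise than useful enhancer signal, even though paired data make shared features unnecessary.

Build gene activity scores by counting fragments across gene bodies plus 2 kb upstream, processing multiome and query identically. Keep the multiome as your bridge in Seurat, derive its ATAC reduction from these scores, project your nuclei in, and transfer labels.

Support across tissues is thin, so rotate your four donors as bridge, predict the rest from ATAC, and compare mean per-type error against peaks.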